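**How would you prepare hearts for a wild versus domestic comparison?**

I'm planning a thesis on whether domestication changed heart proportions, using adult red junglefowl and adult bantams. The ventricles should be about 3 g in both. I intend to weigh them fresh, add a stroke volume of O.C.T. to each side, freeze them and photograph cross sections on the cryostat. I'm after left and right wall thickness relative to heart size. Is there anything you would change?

**Best answer**

Yes, halve the O.C.T. With a whole predicted stroke volume in those junglefowl hearts, expect the right ventricular wall to give way at freezing. Half leaves the chambers clearly defined and both walls measurable.

Get the prediction from the trimmed, blotted mass: millilitres per ventricle = 0.175 × M^1.05, with M in grams. A 3 g heart comes out at about 0.55 mL, so you would inject about 0.28 mL a side.

This is a working amount learned at the bench rather than a proven optimum, so run a few spares, bantams included. Look over the right wall before you freeze and after you cut. If it rips, go lower first, and if it was ripped while still unfrozen, also check for scissor damage. If a cavity flattens, make sure nothing is escaping before you go higher.

For proportions, find the two most apical consecutive sections that still contain the right atrioventricular valve. In each, average ten measurements across each free wall and divide by 2 × √(A/π), A being the section's total area. Stick to the same fill fraction for wild and domestic birds.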